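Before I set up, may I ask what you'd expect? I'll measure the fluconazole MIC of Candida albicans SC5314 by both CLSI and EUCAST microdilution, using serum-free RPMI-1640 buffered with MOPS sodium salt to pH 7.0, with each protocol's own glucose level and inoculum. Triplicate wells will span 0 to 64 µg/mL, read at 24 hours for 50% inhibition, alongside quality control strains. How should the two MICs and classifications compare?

I'd first ask what these methods were built for. Both were developed on Candida and similar yeasts in serum-free, MOPS-buffered RPMI. They rely on an evenly dispersed inoculum, adequate growth by 24 hours and a soluble, stable drug. SC5314 with fluconazole meets those conditions, and it has no known azole resistance.

I do wonder about trace metals, since RPMI relies on impurities to supply them and iron availability can affect azole response. But the methods were standardized with that same incidental supply, and inhibition is scored against a growth control in the same medium. Changing the category would take roughly an eightfold to sixteenfold MIC rise, far more than I'd expect from ordinary lot variation. Your quality control strains should also reveal a seriously abnormal batch.

The MOPS sodium salt, adjusted with acid, adds more salt than the usual free acid preparation, but Candida tolerates that modest increase well. Trailing growth could confuse the endpoint, particularly with EUCAST's tenfold higher glucose and roughly hundredfold larger inoculum, but reading 50% inhibition at 24 hours largely avoids that problem.

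So I expect both MICs to be roughly 0.125 to 0.5 µg/mL, agreeing within one or two doubling dilutions, and both classifications to be susceptible, since each system's susceptible breakpoint is 2 µg/mL or below. I'd just extend the dilution series down to about 0.03 µg/mL so that both endpoints fall on scale.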